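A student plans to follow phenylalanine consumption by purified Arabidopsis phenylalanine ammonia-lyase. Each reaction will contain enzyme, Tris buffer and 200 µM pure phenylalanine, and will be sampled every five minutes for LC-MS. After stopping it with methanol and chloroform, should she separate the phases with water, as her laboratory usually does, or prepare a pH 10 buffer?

Any workup can mislead if it converts another component into the one being counted. PCR of unspliced bZIP60 template, for example, produces a little apparently spliced product, probably through miscopying at hairpins. In leaves rich in arogenate, extraction with water converts that precursor into phenylalanine and inflates the reading up to sixfold. Alkaline handling and chromatographic separation are then essential.

Such an error needs a supply of precursor, however, and this tube has none. Its ingredients are defined, and the enzyme makes only cinnamate and ammonia. Its plant origin brings no leaf metabolites with it.

Water is therefore the sensible choice, since the buffer would have nothing to protect. She should partition each sample as usual, read phenylalanine against a standard curve, and calculate the rate from the initial linear decline.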